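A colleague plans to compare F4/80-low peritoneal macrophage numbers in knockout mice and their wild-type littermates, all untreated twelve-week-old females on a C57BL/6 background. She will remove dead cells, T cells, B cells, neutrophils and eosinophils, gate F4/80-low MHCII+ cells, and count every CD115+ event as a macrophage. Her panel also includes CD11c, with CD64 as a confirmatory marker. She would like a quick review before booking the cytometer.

The parent gate is sound, but the last step needs changing. In the resting peritoneum, the CD11c+ part of her CD115+ population contains probable conventional dendritic cells as well as monocyte-derived macrophages. A knockout that altered only the former could appear to have a macrophage phenotype. CD64 offers no protection, since it does not separate the two.

She should follow her surface stain with fixation, permeabilization and an antibody to RELMα, using a fluorescence-minus-one sample to place the boundary. Among CD115+ CD11c+ cells, RELMα marks those that rely strongly on CCR2 for replenishment, which identifies them as monocyte-derived. Her macrophage count then becomes the CD115+ CD11c− cells plus the RELMα+ double-positives.

The RELMα− double-positives should appear separately as probable dendritic cells. Some might be monocyte-derived cells still to acquire RELMα, so she should compare genotypes with and without them. If the answers agree, her finding does not rest on what those cells are. I recommend going ahead once RELMα is in the panel.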